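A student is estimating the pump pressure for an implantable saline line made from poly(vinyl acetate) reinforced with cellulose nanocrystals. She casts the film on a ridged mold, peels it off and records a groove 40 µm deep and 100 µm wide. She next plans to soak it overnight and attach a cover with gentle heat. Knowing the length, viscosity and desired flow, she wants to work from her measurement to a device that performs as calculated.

Her measurement precedes soaking and bonding, which leave a fraction f of the depth, roughly 0.25–0.5. Resistance scales as 1/[wh³(1 − 0.63h/w)] for width w and height h. Substituting h = 40f µm raises it about sevenfold even at f = 0.5, though only roughly for deformed channels. She must therefore preserve height: press the dried film on its mold at 90 °C for one hour before demolding, then measure h in bonded cross-sections. Wide, wet roofs can still stick shut once implanted, so she should narrow w to about 50 µm and verify flow, as implant evidence is sparse.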